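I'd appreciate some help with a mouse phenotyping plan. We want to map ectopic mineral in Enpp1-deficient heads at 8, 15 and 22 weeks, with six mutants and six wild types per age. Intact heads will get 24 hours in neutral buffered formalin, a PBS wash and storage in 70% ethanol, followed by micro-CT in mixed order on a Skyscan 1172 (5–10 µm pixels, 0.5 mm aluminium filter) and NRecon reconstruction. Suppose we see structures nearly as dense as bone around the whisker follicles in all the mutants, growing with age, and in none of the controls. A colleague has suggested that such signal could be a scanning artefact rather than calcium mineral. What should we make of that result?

An artefact would have to follow the whisker follicles, appear in all 18 mutants and none of 18 controls, and grow with age. Ring artefacts centre on the rotation axis, while beam hardening produces cupping and streaks around dense objects such as teeth. Neither builds follicle-shaped structures of nearly bone density in soft tissue. Both genotypes also share the same processing and are scanned in mixed order, so fixation or scanner drift cannot plausibly separate them. No contrast stain has been used, and unmineralised keratin or fibrous tissue attenuates far too weakly.

The biology also fits. ENPP1 generates extracellular pyrophosphate, a major inhibitor of calcium phosphate deposition, and the connective tissue capsule of the whisker follicle is a characteristic site of calcification when pyrophosphate is low. Alizarin red or von Kossa staining of undecalcified sections could show the exact tissue layer, but the conclusion does not depend on it.

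You should read this as real, progressive ectopic mineralisation around the whisker follicles caused by Enpp1 deficiency, and quantify its volume using one threshold across all groups.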